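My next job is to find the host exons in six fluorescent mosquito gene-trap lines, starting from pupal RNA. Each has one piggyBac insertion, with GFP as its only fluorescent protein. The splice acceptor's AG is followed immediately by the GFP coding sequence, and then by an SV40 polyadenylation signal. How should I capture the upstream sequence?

Mixed products from several trapped genes would be the usual concern, but each line has a single insertion.

I will be fishing for unknown RNAs with one known segment, and any processed form lacking it would escape me. That happens in traps where a linker and an internal ribosome entry site precede the reporter. A cryptic acceptor can remove both, taking the primer sites away while leaving a working fluorescent protein.

For that, there must be disposable sequence between acceptor and reporter, and this cassette has none. Priming a little way after the acceptor already puts me inside GFP, which fluorescence-producing transcripts must keep.

Ordinary 5' RACE will do. I'll reverse transcribe from about 250 bases after the acceptor, nest antisense primers near 150 and 75, then sequence the products and map whatever lies upstream of GFP.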